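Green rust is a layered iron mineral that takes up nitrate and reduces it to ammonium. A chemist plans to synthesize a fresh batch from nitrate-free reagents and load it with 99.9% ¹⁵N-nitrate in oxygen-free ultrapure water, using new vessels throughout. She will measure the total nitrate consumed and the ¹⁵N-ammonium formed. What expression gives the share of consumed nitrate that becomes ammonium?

Let C be the nitrate consumed, Y the share becoming ammonium and f the pool's ¹⁵N fraction. Labeled ammonium is then A = fYC, so Y = A/(fC).

In a starved and reloaded marine diatom, f can be only about half, so A/C understates the yield. Such dilution requires unlabeled nitrate, whether retained or introduced during loading. This freshly made mineral holds no old nitrate, and its reagents and water supply none. Thus f is the tracer's 0.999, effectively one, and she should report Y = A/C as usual.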